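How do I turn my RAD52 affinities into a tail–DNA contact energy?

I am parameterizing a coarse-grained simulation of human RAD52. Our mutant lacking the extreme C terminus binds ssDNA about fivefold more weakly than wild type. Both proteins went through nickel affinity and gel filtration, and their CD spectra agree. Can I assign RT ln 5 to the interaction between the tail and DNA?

Your purification ends at gel filtration, which can leave open and closed rings mixed. CD, SDS-PAGE and intact mass cannot distinguish them. Tail deletions can enrich closed rings, which bind roughly tenfold more weakly and lack RPA stimulation, so redistribution could explain your entire effect.

Reports conflict, and some preparations are wholly closed, so check yours. Run Resource S at pH 7.0 with 0.2–0.6 M NaCl, expecting open rings first, and confirm by electron microscopy. Remeasure matching forms, ideally open against open. Assign a contact energy only if a gap remains and direct binding tests support it.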